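Dear colleague,

Changing serine 94 of the gene regulator YAP to alanine loosens its grip on its partner TEAD. It also weakens association with another partner, SRF. In mammary cells, responses that need SRF consequently vanish and are wrongly credited to TEAD. Whenever two jobs share a surface, damage aimed at one can take out both. Now consider your project.

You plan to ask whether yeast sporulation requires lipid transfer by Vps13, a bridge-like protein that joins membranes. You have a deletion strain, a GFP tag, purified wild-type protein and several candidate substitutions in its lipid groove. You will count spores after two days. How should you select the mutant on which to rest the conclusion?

You too need one edit to separate two jobs. Transfer is your TEAD, and tethering is your possible SRF. A mutant lacking both could make no spores, and you would overstate the case for transfer.

Published transfer mutants of the related ATG2A can also tether poorly. That evidence is sparse, so for Vps13 it is a reason to check. Unlike TEAD, transfer cannot be depleted as a separate protein, so you must test the mutant itself. Normal abundance and GFP localisation won't establish that it grips both membranes.

Purify the candidates and titrate them against wild type for fluorescent liposome capture by bead-bound membranes, including a no-protein control. Choose one that captures normally but transfers poorly under matched conditions. If none does, leave both explanations open.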